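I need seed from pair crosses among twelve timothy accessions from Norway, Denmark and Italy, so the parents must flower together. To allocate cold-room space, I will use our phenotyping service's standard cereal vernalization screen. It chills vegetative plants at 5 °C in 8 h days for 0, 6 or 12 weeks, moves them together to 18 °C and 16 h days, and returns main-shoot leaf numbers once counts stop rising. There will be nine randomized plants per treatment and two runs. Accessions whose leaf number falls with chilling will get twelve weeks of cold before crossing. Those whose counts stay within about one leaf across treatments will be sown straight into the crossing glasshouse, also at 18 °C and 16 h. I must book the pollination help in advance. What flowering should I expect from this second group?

The screen counts leaves, and I need flowers. Could cold change flowering in timothy without changing the count? The test works in cereals because the main shoot keeps making leaves until it commits to a head, so a delay shows up as extra leaves. A perennial grass has other options. Its main shoot may slow down or stall while growth goes into side tillers. An unchilled shoot that never heads could therefore finish with as many leaves as a chilled one that heads quickly, and neither nine plants nor two runs would expose that.

I cannot assume the second group is indifferent to cold. Sown straight into 16 h days, some may flower on time, while others could head much later or not at all. The Norwegians seem most at risk, though origin is only a rough guide.

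Before booking help, I will have the service record the proportion heading and anthesis dates in all three treatments. Accessions that flower as quickly and completely without cold can be sown directly, timed from those dates, and the others will be chilled.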